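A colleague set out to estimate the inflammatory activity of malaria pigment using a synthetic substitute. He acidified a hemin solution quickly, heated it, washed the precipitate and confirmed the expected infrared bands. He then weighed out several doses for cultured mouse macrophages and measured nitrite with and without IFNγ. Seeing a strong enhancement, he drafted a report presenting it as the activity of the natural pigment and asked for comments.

The report needs a crystal size before that claim can be judged. Infrared spectra establish identity but cannot distinguish parasite-sized crystals from the nanocrystalline aggregates that rapid acidification encourages. At 50 µg/ml, such aggregates can turn a roughly twofold enhancement of IFNγ-induced nitric oxide into a threefold one, doubling the increment. Those magnitudes may not hold beyond one mouse line, and no surface-area calculation will repair the result.

He should repeat the synthesis, stirring during dissolution and throughout a 20-minute dropwise addition of propionic acid to about pH 4, then holding it still at 70°C for 18 hours. After washing and drying, scanning electron microscopy must show uniform 0.8–1.0 µm crystals. Sharp diffraction peaks alone would also pass oversized ones.

Next he should run old and new batches at 5, 25 and 50 µg/ml, with and without 100 U/ml IFNγ, dividing 24-hour nitrite from combined treatment by that from IFNγ alone.

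Finally, he needs natural pigment alongside at equal heme doses. It carries lipids and can be more stimulatory than acid-precipitated hemozoin, although the evidence is narrow and crystal size went unmeasured. His original estimate could be either high or low.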